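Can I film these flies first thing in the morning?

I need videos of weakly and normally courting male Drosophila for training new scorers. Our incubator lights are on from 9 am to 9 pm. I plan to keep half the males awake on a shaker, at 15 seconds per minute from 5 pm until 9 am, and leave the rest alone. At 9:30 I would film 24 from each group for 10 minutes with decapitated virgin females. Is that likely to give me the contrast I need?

Yes. Morning filming tends to disappoint when males are shaken only through the 12-hour night, which leaves courtship close to normal. Your shaker starts four hours before lights-off, so they get 16 hours, and that should depress courtship strongly even though it ends at dawn. A group given equal shaking over a shorter window would matter if you were attributing the deficit to sleep loss, but training videos make no such claim. Go ahead as planned, and film both groups side by side.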